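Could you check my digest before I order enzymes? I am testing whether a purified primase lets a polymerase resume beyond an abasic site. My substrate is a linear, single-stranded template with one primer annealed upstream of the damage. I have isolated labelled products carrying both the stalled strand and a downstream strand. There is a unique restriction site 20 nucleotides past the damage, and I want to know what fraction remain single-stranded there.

Your single digest will do. Resistance so close to a lesion becomes misleading when a fork copies both parental strands, because lagging-strand daughters can survive alongside re-primed ones. You start with one template strand, so no lagging-strand daughter exists. Digest with the duplex-specific enzyme, include a fully duplex control to confirm complete cutting, and run a native gel. Divide the uncut signal by the total of uncut and cut signals. Report that as the fraction lacking a cleavable duplex site at that position. Adding more distant sites would only discard shorter gaps that you want to count.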